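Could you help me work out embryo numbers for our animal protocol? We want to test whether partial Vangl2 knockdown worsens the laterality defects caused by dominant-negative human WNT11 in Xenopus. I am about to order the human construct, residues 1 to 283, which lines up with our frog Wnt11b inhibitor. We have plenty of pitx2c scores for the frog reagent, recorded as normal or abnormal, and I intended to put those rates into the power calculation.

Settle the human endpoint before calculating anything. The aligned construct is likely to accumulate poorly and inhibit less than the frog reagent, leaving your experiment underpowered. Endpoints do not reliably carry across species. Trimming 12 more residues benefits the human protein, although it costs the frog protein activity.

1. Order a small series now. Include 283, 271 and other close stops if the budget allows. I would favor 271, though it is not a proven optimum. Add nothing at the C terminus, because a foreign tail can largely destroy activity.

2. Pilot them together. Give sibling embryos equal dorsal mRNA doses, with full-length WNT11, your frog inhibitor and uninjected embryos for reference.

3. Check accumulation. Use an epitope present in every protein you compare, correct each band for loading, and express it relative to full length. This is semi-quantitative and does not measure secretion or degradation.

4. Record pitx2c as left, right, bilateral or absent. Your abnormal category mixes absence, which inhibition increases, with bilateral expression, which excess ligand favors. Take forward the construct that accumulates well and most clearly increases absence. Gastrulation defects and a lowered β-catenin reporter cannot decide this, as active ligand causes both too.

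5. Confirm that it reduces nodal1 in the left-right organizer. Plasmid delivery helps preserve that tissue through later, lower expression. Add a wild-type rescue if you can.

6. Pilot the chosen construct with and without the knockdown, at a dose that leaves room for worsening. If the absent-pitx2c proportions are p1 and p2, then 80% power at a two-sided 5% level needs approximately n = 7.85 × [p1(1 − p1) + p2(1 − p2)] / (p1 − p2)² scorable embryos per group. Allow extra for deaths and clutch variation, and include a knockdown-only group.

Do not rescale the frog rates, since no dependable potency ratio exists. Even 271 can be weaker than the frog reagent when delivered as plasmid.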